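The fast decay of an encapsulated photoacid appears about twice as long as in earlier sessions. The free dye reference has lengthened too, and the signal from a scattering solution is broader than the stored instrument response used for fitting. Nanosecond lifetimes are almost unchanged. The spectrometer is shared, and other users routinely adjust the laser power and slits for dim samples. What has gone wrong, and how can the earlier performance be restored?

The instrument response has broadened, most likely because someone changed the laser power or slits. Fitting with the old, narrower response pushes the extra width into the fast decay while barely affecting nanosecond lifetimes. Since the free dye and scatter changed too, your sample is probably fine.

Note the current settings, then watch the width of the scatter peak as you change one thing at a time.

1. Restore the laser drive setting, using old file headers or the logbook. Pulsed diodes often develop a shoulder or tail at high power. If there is no record, lower the drive towards threshold until the pulse is narrow and clean, and control brightness with neutral density filters.

2. Return the slits to their earlier widths, or narrow them until the response stops improving. Reset any iris too, because illuminating more of the grating increases the spread in transit times.

3. Keep the photon counting rate below about 1% of the laser repetition rate. Settings left for dim samples can overload the detector with a bright one and distort the timing.

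4. If the response is still broad, ask the instrument manager to check the detector voltage, discriminator thresholds and sync signal. A distinct second peak suggests a reflection, and an overly turbid scatterer adds width of its own.

Once the width is back, record a fresh response and the free dye at identical settings. Recovering the earlier fast lifetime confirms the fix.

The affected data may be recoverable by refitting with a response measured at the altered settings, so record that before touching anything. Trust the refit if it returns the free dye to its usual value, and otherwise repeat those measurements, particularly where the decay is much shorter than the response.

From now on, measure the response and reference every session, and keep a card by the instrument with your settings and the expected width.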